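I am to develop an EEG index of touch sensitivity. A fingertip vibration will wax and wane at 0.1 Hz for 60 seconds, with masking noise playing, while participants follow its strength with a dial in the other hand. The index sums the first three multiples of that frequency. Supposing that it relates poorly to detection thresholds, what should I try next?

Before collecting more trials, I should ask what else repeats on this schedule. A measure that accepts several processes overstates the one on its label, especially if that one is small. Microbiologists meet this when they equate vanished glucose with uptake, although some bacteria convert much of it to gluconate that stays outside the cells.

My extra process could be working the dial. With slow sound, continuous rating adds harmonic peaks while leaving the fundamental nearly unchanged. For vibration that is only a suspicion, but I could be overestimating touch responses and ranking people by how they track.

So I'll record identical vibration with and without rating. I'll first remove any brief repeating transients from both, since these can imitate an oscillation, and then compare each frequency separately. The index will use 0.1 Hz alone unless a harmonic persists without the dial. Before revisiting thresholds, I'll require power above neighbouring bins and phase coherence above chance. Cleaned responses to sound can lack a reliable fundamental, and if touch does too, I'll report that.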